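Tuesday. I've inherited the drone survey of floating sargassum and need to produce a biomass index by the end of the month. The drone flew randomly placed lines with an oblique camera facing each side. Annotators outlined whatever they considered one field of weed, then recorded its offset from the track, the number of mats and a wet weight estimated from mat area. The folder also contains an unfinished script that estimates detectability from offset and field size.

What counts as one field, though? Weed beneath the drone could get an outline from each camera, while distant mats get circled together. The script would mistake that for overlooked small fields and add imaginary weed.

Outlining preserves mats and weight, so I'll first plot both totals in equal offset bands, resampling lines to gauge noise. If they're level, I'll use that range as a strip and divide its weight by 2 × half-width × length flown. If they sag, I'll need a narrower strip or a detection function for individual mats.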